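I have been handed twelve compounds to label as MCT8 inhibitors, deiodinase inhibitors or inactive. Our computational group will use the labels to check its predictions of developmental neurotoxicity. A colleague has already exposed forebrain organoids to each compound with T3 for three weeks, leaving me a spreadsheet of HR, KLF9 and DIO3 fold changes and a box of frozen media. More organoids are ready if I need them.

The modellers will inherit any mistake in my labels, so I need a readout that separates the classes. I could call lower expression transport blockade and higher expression deiodinase blockade, but that would misfile even silychristin. Given chronically with T3, it can raise these genes just as iopanoic acid does. I need to know what happened to the hormone itself.

First, I will check the design. I need vehicle, 20 nM T3, T3 with 100 µM silychristin, T3 with 30 µM iopanoic acid, and T3 incubated without organoids. Inhibitors should have started 24 hours before T3. Medium must come from one fixed interval, 48–72 hours after a complete change, with six to ten organoids in 4 mL for LC-MS/MS. If the box falls short, I will repeat the exposure.

Next comes the deciding number, depletion = 1 − (T3 with organoids / T3 without organoids). I expect around 80% for T3 alone and half that or less for the references. I will set cutoffs from pilot batches of our line and accept only runs where the positive control clearly lowers depletion. Lost tissue consumes nothing, so I also need size and apoptosis measurements.

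For compounds that reduce depletion, I will measure 3,3′-T2 and 3′-T1 and calculate T2 / (T2 + T1). A share near the T3-only value earns the label "probable transport inhibitor". A share around nine tenths or more earns "probable deiodinase inhibitor". I will also compare summed metabolites with T3 lost, remembering that short exposures may leave a quarter to a half unaccounted for.

The spreadsheet becomes supporting evidence. For a phenotype, I will count SOX2-positive nuclei, since inhibitors should soften the T3-driven fall in their fraction, which bulk RNA can miss.

Finally, I will tell the modellers that this approach comes from one laboratory using high doses, and that off-target effects remain possible. Lower doses would need fresh reference controls.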